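Can an average be correct and still mislead?

A fracture calculator that asks only whether you have broken a bone treats one old break and several alike. Its shared estimate is too low for people with several, whose excess is spread across the category.

Similarly, stress drives some multiplying cells into a resting state that helps them survive. Leave them grouped with cells that kept multiplying, and the protection appears slight. Each average hides a subgroup that behaves differently.

**Exercise**

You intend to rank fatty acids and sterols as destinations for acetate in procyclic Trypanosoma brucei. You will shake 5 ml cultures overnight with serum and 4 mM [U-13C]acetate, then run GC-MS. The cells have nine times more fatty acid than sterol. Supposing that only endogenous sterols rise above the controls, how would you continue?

**Solution**

Enrichment describes a mixed population, in which nonparticipants water down the signal. Newly made fatty acids are the overlooked patients or resting cells, and pre-existing and scavenged molecules complete the group. Equal incorporation would give fatty acids just a ninth of the excess in total sterols, so ranking by enrichment unfairly favours sterols.

The two really receive similar amounts, roughly 10 nmol per hour per 10^8 cells each. Being larger earns a pool no extra acetate, and probably helps conceal what arrives.

A fracture estimate can be corrected with a multiplier, but multiplying an insignificant excess by pool size gives no reliable rate. Repeat for 16 hours with 10^8 cells, 4 mM acetate and 10 µCi of [1-14C]acetate. Extract the lipids, transesterify half for fatty acids, keep half untreated for sterols, and run both by thin-layer chromatography. Rank them after dividing band dpm by the medium's dpm per nmol of acetate.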